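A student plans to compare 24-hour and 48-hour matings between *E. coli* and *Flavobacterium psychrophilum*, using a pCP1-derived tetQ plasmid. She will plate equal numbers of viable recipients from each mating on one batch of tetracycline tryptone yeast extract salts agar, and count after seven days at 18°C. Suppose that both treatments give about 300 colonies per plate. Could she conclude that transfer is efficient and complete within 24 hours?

Extra growth during the longer mating might seem to spoil the plating, but she is equalising the number of recipients on each plate.

The real difficulty is that two readings are being compared without a measured zero. Any assay that responds in the absence of the event has a floor, and treatments lying near that floor look alike however much they differ. Their agreement is easily mistaken for a plateau.

Here the floor consists of recipients that form colonies without a plasmid. Both treatments supply equal numbers of recipients, so similar counts could arise if one transferred far better, or if neither transferred at all. She would overestimate efficiency and might adopt a mating time that does not work.

In *F. psychrophilum*, this floor can be as high as her entire result. Tetracycline plates of this medium can yield hundreds of false positives by days 6–7 with a plasmid-free donor. The cause has not been identified. Her 300 colonies would establish neither success nor failure.

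She should make the comparison with a vector in which aac(6′)-aph(2″) replaces the tetQ coding sequence. On 10 µg/mL gentamicin, true transconjugants appear in 3–4 days and the plasmid-free mating gives none. Because the evidence is limited to one strain, she should include that control for each duration, score daily, and pick while it remains blank. After restreaking and plasmid extraction, she can compare the treatments as (colonies × fraction confirmed) / (fraction plated × total viable recipients).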